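A label is only known to be specific in the places where someone has checked it. Calcein, for example, is a fluorescent dye used to follow bone growth. On the zebrafish jaw, it also enters dead cells that cap small spikes in the skin. Measure the whole jaw's glow and you credit bone with signal from skin, so you must exclude the spikes by depth or position.

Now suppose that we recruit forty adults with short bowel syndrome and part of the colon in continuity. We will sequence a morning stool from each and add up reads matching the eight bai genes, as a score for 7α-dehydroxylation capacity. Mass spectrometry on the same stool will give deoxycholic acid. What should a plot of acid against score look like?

Notice that we are pooling everything that lights up, in an unusual environment. Any unintended source goes into the total under the target's name.

Our summed score is the whole jaw, and true carriers are the bone. The skin signal comes from baiA, baiB, baiCD, baiF and baiH, probably as homologs in bacteria without the pathway. All five can be present in short bowel stool with almost no secondary bile acids. So expect many points with respectable scores and next to no product, tempting us to announce a pathway that is present but switched off.

We can't separate reads by position, so we separate them by gene. Inspect the sample-by-gene table and base each call on baiE, with at least two independent fragments. Count baiG and baiI as corroboration, remembering that some producers lack one. Search with uncultured Oscillospiraceae, Dorea and Eubacterium sp. c-25 alongside Clostridium scindens. A narrow set misses carriers, and relaxing its threshold can pick up stray baiE-like genes. Since this rule has little validation, use the bile acid measurements to settle the thresholds.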